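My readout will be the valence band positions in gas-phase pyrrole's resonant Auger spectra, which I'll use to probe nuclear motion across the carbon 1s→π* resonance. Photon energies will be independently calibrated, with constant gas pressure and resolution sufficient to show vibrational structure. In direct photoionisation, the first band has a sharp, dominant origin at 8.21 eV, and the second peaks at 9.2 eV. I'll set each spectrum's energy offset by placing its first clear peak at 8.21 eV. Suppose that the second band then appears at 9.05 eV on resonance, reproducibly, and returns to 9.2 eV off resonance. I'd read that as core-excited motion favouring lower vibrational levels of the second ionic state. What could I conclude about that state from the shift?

The interpretation needs the second band to have moved on a binding energy scale that stays fixed across the resonance. Independent photon calibration removes photon energy error, constant pressure limits pressure-dependent potential changes, and the reproducible return off resonance argues against drift. The electron energy offset, however, depends on the first clear peak always being the vibrational origin of the first ionic state. That is established only for direct photoionisation.

On resonance, nuclear motion in the core-excited state can redistribute vibrational intensity in every final state, including the one used as the reference. Its origin may become weak while a higher level becomes the first clear peak. Good resolution does not identify an origin that has lost its intensity.

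Would that error have the right size and sign? The shift of 0.15 eV is about 1,200 cm⁻¹, a plausible quantum for a pyrrole ring vibration. If the first clear peak really lay at 8.36 eV, placing it at 8.21 eV would move an unchanged second band from 9.20 to 9.05 eV. This would be reproducible and would vanish off resonance, just as supposed.

A real shift towards lower levels of the second state remains possible, provided its origin lies low enough, and both bands could change together. But the alignment leaves only their separation as a measurement. You could conclude that the two features are 0.15 eV closer on resonance, which is consistent with nuclear motion, but you could not assign that change to the second state.

I would reprocess the spectra using the calibrated photon energies and one electron energy offset, fixed from off-resonance spectra taken at the same analyser settings. Attribute a change in vibrational population to the second state only if its band still moves on that scale.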